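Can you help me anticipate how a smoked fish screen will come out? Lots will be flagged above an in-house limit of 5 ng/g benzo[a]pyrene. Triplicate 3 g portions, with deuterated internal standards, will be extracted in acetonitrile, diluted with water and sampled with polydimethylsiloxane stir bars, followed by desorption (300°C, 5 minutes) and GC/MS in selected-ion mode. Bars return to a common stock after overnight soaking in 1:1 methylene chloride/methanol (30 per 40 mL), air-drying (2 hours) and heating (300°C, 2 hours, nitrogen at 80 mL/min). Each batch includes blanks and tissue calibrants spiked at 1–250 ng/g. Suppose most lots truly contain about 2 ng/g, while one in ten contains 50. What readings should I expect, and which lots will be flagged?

The instrument measures ions at m/z 252 at the retention time of benzo[a]pyrene, relative to the deuterated standard. Native compound left on a reused bar would be indistinguishable from that in the fish, and the internal standard would not correct it. Raising a 2 ng/g sample above the limit requires an extra 3 ng/g, equivalent to 6% carryover from a 50 ng/g lot or 1.2% from the highest calibrant.

A five-minute desorption alone might leave that much, and the shared soak could spread residues among bars. However, the soak also removes material, and it is followed by heating under flowing nitrogen for 24 times the analytical desorption period. As a rough illustration, even if five minutes removed only half the residue, two hours would leave far less than 0.1%. Carryover is therefore unlikely to affect classification. Blanks run on recycled bars should show the internal standard with little or no native peak.

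Fish fat can reduce uptake into the coating, but it affects the deuterated compound almost identically, preserving the ratio provided the 1 ng/g calibrant remains measurable. Smoke also contributes isomers with the same mass, including benzo[e]pyrene and benzofluoranthenes. These would have to add one and a half times the true signal to flag a low lot, which is unlikely with a normal PAH separation that resolves them.

Most lots should therefore read near 2 ng/g and pass, while the contaminated lots should read near 50 ng/g and be flagged. About one lot in ten will be flagged, with triplicates agreeing regardless of the bars' previous use.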